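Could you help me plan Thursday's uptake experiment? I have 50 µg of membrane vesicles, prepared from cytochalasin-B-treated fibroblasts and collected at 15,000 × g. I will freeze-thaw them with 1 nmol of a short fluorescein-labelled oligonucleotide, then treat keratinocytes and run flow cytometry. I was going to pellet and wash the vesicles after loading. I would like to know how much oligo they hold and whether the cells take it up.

Tens of micrograms of small, naturally released vesicles can be recovered very poorly by ultracentrifugation after loading. With those preparations, a wash can take away almost all the signal, so the unwashed mixture is compared with free oligo instead. Yours were induced with cytochalasin B and sediment at moderate speed. They need no ultracentrifugation, so go ahead with your wash.

1. Finish loading, dilute in buffer and spin at 15,000 × g for 30 minutes.
2. Remove the supernatant, resuspend the pellet in fresh buffer and spin again.
3. Read an aliquot against oligo standards in matching buffer, and scale up to the whole sample. Divide that amount by the 1 nmol input to obtain the retained fraction, which may be only around one percent.
4. Incubate the remaining vesicles with keratinocytes for 4 hours, wash the cells and measure them alongside untreated cells.

Carry an oligo-only tube through the same washes to reveal carryover. Some retained oligo may sit on the vesicle surface, so digest an aliquot with nuclease if you need the protected fraction.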